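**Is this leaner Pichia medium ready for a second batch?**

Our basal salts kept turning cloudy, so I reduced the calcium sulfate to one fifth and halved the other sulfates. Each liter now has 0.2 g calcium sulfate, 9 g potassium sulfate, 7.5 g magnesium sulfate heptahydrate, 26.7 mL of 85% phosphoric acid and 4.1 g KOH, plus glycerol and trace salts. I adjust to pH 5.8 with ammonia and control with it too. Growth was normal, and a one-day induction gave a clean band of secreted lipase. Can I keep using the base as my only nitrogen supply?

**Best answer**

Yes, you can. The ingredient that decides this is the phosphoric acid, and you have left it at the standard amount.

Bringing that acid up to pH 5.8 takes a lot of ammonia, which stays in the vessel as ammonium. You can estimate how much by multiplying the acid concentration by 1.1 and subtracting the KOH. Your 390 mM acid and 73 mM KOH leave around 350 mM ammonium, just as in the ordinary recipe. Trimming the sulfates hardly affects that figure.

The recipes to worry about dilute everything fivefold, acid included. They start near 70 mM ammonium, and the pH loop offers no guarantee of keeping it there. Secreted protein can then be degraded completely with little warning, which is why you would put about 5 g/L ammonium chloride into such a medium before inoculation. Yours has no missing reserve to replace, and the salt would raise conductivity needlessly.

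Run the second batch as written, check growth and a reducing gel as you normally would, and collect the broth according to the yield of intact lipase.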